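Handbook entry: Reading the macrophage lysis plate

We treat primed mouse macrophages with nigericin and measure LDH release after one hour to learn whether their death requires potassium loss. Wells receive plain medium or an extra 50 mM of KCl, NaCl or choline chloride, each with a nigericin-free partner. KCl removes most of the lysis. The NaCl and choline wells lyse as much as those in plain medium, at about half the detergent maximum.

1. Compare the control salts with plain medium first. When they protect too, as can happen with amoebae, one high dose can conceal potassium selectivity, and every salt needs titrating. Here neither protects, so the single dose is adequate.
2. Subtract each partner well's release, because salt can alter background leakage.
3. Express lysis relative to plain medium and compare KCl with both controls, giving confidence intervals to show precision.
4. Report potassium-selective protection. Describe it as consistent with a need for efflux, since this plate does not measure potassium loss itself.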